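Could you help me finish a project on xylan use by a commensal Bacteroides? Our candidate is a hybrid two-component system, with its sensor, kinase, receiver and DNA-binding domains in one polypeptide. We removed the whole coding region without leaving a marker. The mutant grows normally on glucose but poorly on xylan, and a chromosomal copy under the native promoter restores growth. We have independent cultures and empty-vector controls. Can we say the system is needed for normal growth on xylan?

Yes, your deletion and complementation are the right test.

Such results can mislead when the kinase and regulator are separate proteins and only one is removed. The survivor may cause a defect itself, perhaps by exchanging phosphate with other pathways. Adding back its partner would cure that too, so a strain lacking both is needed to judge the requirement.

Your kinase and regulator are one protein, and you removed all of it. Neither half remains to act alone, so you have no further deletion to build. Proceed with the usual analysis.

1. Calculate the same growth measure, such as maximum growth rate, for each independent culture on each carbon source.
2. Compare the mutant with the wild type, both carrying empty vector, and report the difference with its confidence interval.
3. Compare the complemented strain with both to show how complete the rescue is.
4. Present the glucose data as evidence against a general growth defect.

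Then state that the system is needed for normal growth on xylan under your culture conditions.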